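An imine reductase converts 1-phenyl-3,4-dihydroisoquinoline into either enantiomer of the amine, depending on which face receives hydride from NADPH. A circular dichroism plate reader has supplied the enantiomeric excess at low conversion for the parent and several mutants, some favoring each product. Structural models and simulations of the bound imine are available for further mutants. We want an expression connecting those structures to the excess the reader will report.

Products accumulate in proportion to their formation rates. With rapidly exchanging poses and irreversible transfer, reactant populations cancel, leaving wanted/unwanted = r ≈ exp(ΔΔE/RT), where ΔΔE is the unwanted transition state's energy minus the wanted one's. Hence ee = (r − 1)/(r + 1) ≈ tanh(ΔΔE/2RT).

Counting reactive-looking poses assumes both kinds finish reacting equally easily. A phenyl on the attacked carbon can break that assumption through late clashes and conjugation, regardless of sampling. Therefore optimize both transition states in a 300–350-atom DFT cluster. Transfer from epoxide hydrolases is uncertain, so reproduce known reversals first.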